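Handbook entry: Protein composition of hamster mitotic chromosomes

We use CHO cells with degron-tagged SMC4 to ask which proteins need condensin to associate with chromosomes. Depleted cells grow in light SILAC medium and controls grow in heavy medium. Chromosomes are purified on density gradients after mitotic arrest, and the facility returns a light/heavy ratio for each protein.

1. Purify each population separately. Condensin loss appears to weaken chromosomes, so mixing cells first can lose about half the depleted ones, and histone normalization may not repair that. Evidence comes from one chicken line, so check DNA yield per mitotic cell.
2. Measure DNA with PicoGreen before adding SDS, which disturbs the assay.
3. Combine equal DNA masses (volume = target mass/concentration) to match the chromosome material.
4. Confirm that core histone ratios are near one, then report log2(R_protein/R_H4), where R is light/heavy. H4 should correct only residual mixing error.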